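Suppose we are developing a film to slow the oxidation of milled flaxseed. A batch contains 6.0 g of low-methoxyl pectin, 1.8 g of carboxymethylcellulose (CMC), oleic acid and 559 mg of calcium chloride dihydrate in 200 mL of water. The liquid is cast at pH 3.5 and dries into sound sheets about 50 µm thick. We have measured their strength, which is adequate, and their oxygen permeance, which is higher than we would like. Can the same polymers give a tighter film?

A permeance reading reflects the network formed during casting, and calcium builds that network by bridging ionized carboxyl groups. Counting calcium alone therefore misses half of the reaction.

Let f be the ionized fraction. Acid equilibrium gives approximately f/(1 − f) = 10^(pH − pKa), which rearranges to

f = 1/(1 + 10^(pKa − pH)).

Pectin's pKa is near 3.5. Calcium chloride acidifies the blend to about that value, so f = 0.50. Acetate and propionate accept protons, giving pH values near 4.4 and 4.8, for which f is 0.89 and 0.95. The same calcium thus meets almost twice as many charged sites, whereas simply adding more chloride risks cracks.

More bridging probably explains the lower permeance with these salts, although the role of pH has not been isolated and the equation cannot predict the gain. The procedure follows from holding calcium constant while changing its partner.

1. Convert the dose to moles: 559 mg divided by 147 mg/mmol is 3.8 mmol. Weigh 707 mg of anhydrous calcium propionate, or 669 mg of acetate monohydrate.
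2. Prepare the pectin in 100 mL of water at 80 °C, followed by the oleic acid. Prepare the CMC in 50 mL at 70 °C, and blend at 75 °C.
3. Trickle in the salt, dissolved in 50 mL, while stirring hard. Continue for 30 minutes at 75 °C.
4. Cool to room temperature and verify pH 4.4–5.0.
5. Cast, allowing for 1.5–2 times the former viscosity. Use a 1.2 mm blade gap if needed, and dry for 18 hours at 40 °C.
6. Measure replicates against equimolar chloride controls at the intended humidity, because the effect has not appeared in every laboratory and moisture may alter it. Since permeance varies inversely with thickness, compare the product of the two.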